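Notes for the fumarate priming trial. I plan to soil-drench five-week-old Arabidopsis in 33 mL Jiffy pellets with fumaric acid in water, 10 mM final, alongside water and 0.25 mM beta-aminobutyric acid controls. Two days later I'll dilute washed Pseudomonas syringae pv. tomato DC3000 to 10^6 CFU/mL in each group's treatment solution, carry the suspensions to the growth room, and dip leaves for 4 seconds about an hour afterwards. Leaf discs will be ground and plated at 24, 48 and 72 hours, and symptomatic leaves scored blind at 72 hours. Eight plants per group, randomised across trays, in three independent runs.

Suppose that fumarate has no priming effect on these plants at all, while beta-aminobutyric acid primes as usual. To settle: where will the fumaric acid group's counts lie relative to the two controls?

With no priming, I would expect fumaric acid to match water, provided every group receives the same live inoculum. But the bacteria are diluted in the treatment solutions, so I need to consider their hour of waiting.

Fumaric acid has a first pKa near 3.0, so 10 mM in unbuffered water gives a pH of roughly 2.6, with about three quarters of the acid undissociated. That form crosses membranes and acidifies the cytoplasm. Washed cells at 10^6 CFU/mL provide essentially no buffering, and Pseudomonas syringae tolerates acid poorly. A tenfold loss would already rival a typical priming effect, and I would expect, roughly, several logs of killing in an hour. Beta-aminobutyric acid at 0.25 mM is a near-neutral zwitterion, so that inoculum should survive much as it does in water.

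Could fumarate taken up from the soil also inhibit bacteria in the leaf? It would have to accumulate in the apoplast in a toxic form. However, Arabidopsis already holds and metabolises large amounts of fumarate, and at apoplastic pH it is almost entirely ionised and usable by the bacteria as food. That route is unlikely to matter beside the exposure in the tube.

I therefore expect the fumaric acid counts to lie far below water and probably below beta-aminobutyric acid too, possibly at the detection limit, with few symptoms. This would look like excellent priming but would reflect a killed inoculum, and sampling first at 24 hours would not distinguish the two. I would dip all groups in one common suspension in 10 mM MgCl2, keep the treatments in the soil only, and plate both the inoculum and leaf discs at time zero. Neutralising the drench would also avoid acid stress to the roots. With those changes, fumarate should match water, with beta-aminobutyric acid below both.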